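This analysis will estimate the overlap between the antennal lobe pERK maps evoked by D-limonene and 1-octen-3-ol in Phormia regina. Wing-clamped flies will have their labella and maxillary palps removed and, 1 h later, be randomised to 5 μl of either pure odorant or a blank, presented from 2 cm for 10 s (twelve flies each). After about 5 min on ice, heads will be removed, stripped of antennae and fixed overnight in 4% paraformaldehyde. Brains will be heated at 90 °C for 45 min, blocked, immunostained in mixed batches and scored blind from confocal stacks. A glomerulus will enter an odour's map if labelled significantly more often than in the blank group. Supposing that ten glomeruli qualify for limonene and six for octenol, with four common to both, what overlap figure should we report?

The four shared glomeruli would be misleading if handling had labelled them. Clamping and surgery can stimulate neurons, fixative vapour is itself a smell, and chilling or antennal removal might alter ERK phosphorylation. Fixation and heating also change epitope accessibility and background fluorescence. However, blank flies undergo all of these steps, with mixed staining batches, and a glomerulus qualifies only by exceeding the blank. Handling would therefore have to act selectively on odour-exposed flies to create false members, which is unlikely. It could hide a response by labelling a glomerulus in nearly every blank, but the hour of recovery and the brief, cold interval before dissection make widespread saturation unlikely, and it would be visible in the blank scores.

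The pure odorants may recruit weakly tuned receptors, while palp removal eliminates one olfactory input. These choices could change which glomeruli respond, but they define the conditions being compared and do not invalidate the overlap.

The union contains 10 + 6 − 4 = 12 glomeruli, so the figure to report is 4/12, or 33% (Jaccard index 0.33), for antennally evoked pERK maps at these doses. The shared four make up 40% of the limonene map and 67% of the octenol map.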